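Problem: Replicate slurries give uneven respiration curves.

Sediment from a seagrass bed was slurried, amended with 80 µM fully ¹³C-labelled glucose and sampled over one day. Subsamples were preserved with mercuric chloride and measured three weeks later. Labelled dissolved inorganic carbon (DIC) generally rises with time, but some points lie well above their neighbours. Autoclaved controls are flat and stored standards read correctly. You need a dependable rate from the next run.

Possible cause: Cells may have survived the preservative and respired glucose in the vials. Here, converting just 5% of the added glucose yields 24 µM labelled DIC. Autoclaved controls and standards contain no live community, so they cannot expose this. Sulfide and organic matter can bind mercury, but why and how often fixation fails is not established.

Remedy: Refitting the curve cannot tell you which points are true. Repeat the run with a separate record of glucose consumption.

1. Beforehand, add label to poisoned water from a live slurry. Analyse some vials at once and others after three weeks. If labelled DIC rises, improve fixation or store for less time.
2. At each time point, including zero, remove 5 ml and replace it with nitrogen, or filtered air for oxic bottles.
3. Freeze 2 ml straight away, without poison, at −20 °C or colder. The whole check depends on this portion.
4. Seal the other 3 ml in a nitrogen-flushed, gas-tight vial with at least 50 µl of saturated mercuric chloride, and treat it as hazardous waste afterwards. Filtering both portions at 0.2 µm and refrigerating the vials are sensible, but do not guarantee success.
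5. Quantify labelled and unlabelled glucose in the frozen portion by gas chromatography–mass spectrometry against salinity-matched standards.
6. Add 50 µl of 20% phosphoric acid to the vial and measure ¹²CO₂ and ¹³CO₂.
7. Calculate E = [DIC] × (sample ¹³C atom fraction − natural atom fraction). It should be near zero at the start.
8. Require E ≤ 6 × (S₀ − Sₜ), where S₀ and Sₜ are the initial and remaining labelled glucose concentrations. Exclude and report vials that break this limit by more than the combined measurement error.
9. Regress the retained values on time, correcting for withdrawals, headspace CO₂ and slurry dilution. Divide by the labelled fraction of the glucose pool.

Limitation: Values below the limit are expected, since carbon also enters biomass and fermentation products. Minor storage respiration can therefore escape detection.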